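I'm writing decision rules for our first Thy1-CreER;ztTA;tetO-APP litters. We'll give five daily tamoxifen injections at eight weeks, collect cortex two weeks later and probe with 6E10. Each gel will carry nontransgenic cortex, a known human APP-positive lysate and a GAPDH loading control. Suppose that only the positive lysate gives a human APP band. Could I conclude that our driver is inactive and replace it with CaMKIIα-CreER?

A bad antibody is the usual suspect, but the band in your positive lane would dispose of that.

The difficulty is that you would be blaming the first stage of a sequence after looking only at its end. A break anywhere gives the same blank, and an intermediate stage isn't cleared by having performed well in some other setting.

Between your driver and APP sits ztTA. You could discard a sound Cre line, spend months rebuilding the cross and get another empty blot. All you could conclude is that this combination makes no detectable human APP.

In fact, ztTA can give exactly that result with either of those drivers and tetO-APP, for all its promoter strength and success with a reporter. The failure is unexplained and is known from just one laboratory. The same drivers with ROSA-LNL-tTA give two to three times endogenous APP.

So make your rule to change the converter first, and start the ROSA-LNL-tTA cross now if you can. Save cortex for DNA and RNA as well. If the blot is blank, test for stop-cassette excision and then for tTA transcripts, which should help show where the sequence breaks.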